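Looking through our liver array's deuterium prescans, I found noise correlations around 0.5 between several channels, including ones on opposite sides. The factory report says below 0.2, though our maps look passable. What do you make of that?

A correlation of 0.5 between opposite channels makes me suspect a shared noise source, or signal getting into the noise measurement. Ordinary coupling is usually strongest between neighbours. Passable maps don't rule out a problem, because a reconstruction that uses the noise covariance can suppress much of the shared noise.

My first bet is pickup from something in the room, such as monitoring equipment, an injector or LED lighting, which can affect deuterium while leaving proton imaging clean. Look at each channel's noise spectrum in your existing data for common spikes or humps, and check whether the correlation appeared on a particular date. Then unplug suspects one at a time, and remove or filter the offender. Isolate the lighting at its circuit breaker, since the wall switch may leave the drivers powered. Ask facilities to identify it and confirm that safety systems stay on.

Next, check the calculation. If the noise comes from the end of an FID, residual signal can correlate the channels, as can DC offsets. Use a scan with zero transmit voltage, subtract each channel's mean, and calculate the magnitude of the complex correlation from at least 10,000 samples.

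The remaining possibility is coupling through light loading, cable shield currents or failed preamplifier decoupling. Opposite halves can couple if they sit close together on a small phantom, so use a body-sized saline load, with the cables separated and unlooped.

The quickest way to separate these is to repeat the factory setup with a noise-only scan, first with the room as usual and then with accessories unplugged and the lighting breaker off. If both give less than 0.2, the coil is fine, and the cause lies in your prescan or examination setup. If only the second does, it is interference. If the same pairs stay high, or change when you move the cables, send the manufacturer both matrices and ask for a check of the traps, preamplifiers and their shared supply.

Meanwhile, keep your data and combine the channels with noise prewhitening. If the breaker helps, keep it off for prescans, calibrations and acquisitions alike, provided you can still monitor the participant. Comparing phantom SNR with its acceptance value will tell you how much you are losing.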